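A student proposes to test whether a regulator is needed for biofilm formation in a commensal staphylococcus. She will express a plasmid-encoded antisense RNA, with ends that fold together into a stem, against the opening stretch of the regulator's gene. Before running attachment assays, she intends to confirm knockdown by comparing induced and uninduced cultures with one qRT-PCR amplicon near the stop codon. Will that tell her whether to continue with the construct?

Question 1. Her amplicon lies far from the antisense binding site. Why does that matter?

In Staphylococcus epidermidis, this type of antisense can remove nearly all signal where it pairs while barely affecting signal downstream. Her construct could likewise work yet look inactive. Outcomes differ by laboratory, so she needs to compare the two positions herself.

Question 2. Where should her main primers go?

One belongs inside the targeted stretch and the other entirely beyond it. This pair samples the binding site but cannot exponentially amplify the antisense or plasmid, which lack the outer site. She should keep her original amplicon and report 2^(−ΔΔCt) for each, where ΔΔCt is the induced target-minus-reference Ct less the uninduced one.

Question 3. How should she reach a verdict?

She should test both pairs on each RNA and on equal parts of the two, combined before reverse transcription. A combined reading well beneath their linear average indicates interference. With interference, or no decline at either position, she should measure the regulator protein. With a boundary drop and no interference, she should continue to the attachment assays.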